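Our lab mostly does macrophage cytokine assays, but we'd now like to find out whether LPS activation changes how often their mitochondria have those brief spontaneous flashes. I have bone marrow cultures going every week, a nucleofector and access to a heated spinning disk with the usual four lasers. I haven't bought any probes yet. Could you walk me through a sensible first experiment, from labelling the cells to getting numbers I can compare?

I'd use mito-SypHer, which reports the brief matrix alkalinisation during a flash, together with TMRM for the underlying depolarisation. LPS could change how often mitochondria depolarise or how often that produces a flash.

Plasmid DNA can kill or activate macrophages, so deliver the sensor as modified mRNA if you can.

1. Nucleofect a million day 6 or 7 cells with 1 to 2 µg mRNA, plate on glass and rest overnight. Endotoxin-free plasmid is the cheaper fallback.
2. Compare vehicle with 100 ng/ml LPS at 4 and 24 hours. Check TNF against untransfected cells.
3. Load 10 nM TMRM for 30 minutes and leave it in. Image at 37°C with CO2.
4. Take one 405/488 pair, then record 488 and 561 at 1 Hz for three minutes, using minimal power. Aim for 20 cells per condition from each of four mice.
5. Finish with 30 mM ammonium chloride, which should brighten the 488 signal.
6. In Fiji, mark abrupt, reversible TMRM drops, blind to treatment, then score each for a simultaneous SypHer rise. Set both cutoffs from baseline noise, then fix them.
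7. Compare depolarisations and flashes per mitochondrial area per minute, and the fraction of drops that flash, paired by mouse.

The signals may not pair reliably in macrophages, so check that about 90% of drops flash in vehicle cells. Otherwise, count each channel independently.

Prolonged LPS suppresses respiration through nitric oxide, so the time points may disagree and TMRM may become too dim to score. While awaiting the sensor, pilot with TMRM alone, which needs no transfection. If events increase during a movie, reduce the light.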